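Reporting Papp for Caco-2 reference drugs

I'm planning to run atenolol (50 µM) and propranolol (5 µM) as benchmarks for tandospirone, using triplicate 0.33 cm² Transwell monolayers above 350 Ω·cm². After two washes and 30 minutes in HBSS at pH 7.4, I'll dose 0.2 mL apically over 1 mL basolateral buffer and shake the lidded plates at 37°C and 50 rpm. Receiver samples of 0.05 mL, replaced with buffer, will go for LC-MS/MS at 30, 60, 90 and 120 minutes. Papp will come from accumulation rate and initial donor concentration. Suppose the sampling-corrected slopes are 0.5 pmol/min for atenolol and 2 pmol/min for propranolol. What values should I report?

I'm measuring drug that reaches the receiver, so I first ask what else could alter that signal. Evaporation would concentrate it, but a lidded 1 mL compartment should lose at most roughly a few percent in two hours. Cell retention could hide some lipophilic propranolol. That would lower its apparent permeability, but is unlikely to change its classification, and a final mass balance would show the extent.

I also check donor depletion. Over 120 minutes, atenolol transfers 60 of 10,000 pmol, or 0.6%, while propranolol transfers 240 of 1,000 pmol, or 24%. Using the initial concentration therefore understates propranolol by roughly 15–20%, which deserves a note but is small beside the separation between the drugs. Without a functioning barrier, I'd expect similar fractions of both to cross.

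Now I divide each slope by area and initial concentration. Atenolol gives (0.5/60 pmol/s)/(0.33 cm² × 50,000 pmol/cm³), and propranolol gives (2/60 pmol/s)/(0.33 cm² × 5,000 pmol/cm³).

I would report apical-to-basolateral Papp values of 5.1 × 10⁻⁷ cm/s for atenolol and 2.0 × 10⁻⁵ cm/s for propranolol, stating that they use initial donor concentration. The 40-fold difference fits their roles as low- and high-permeability benchmarks.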